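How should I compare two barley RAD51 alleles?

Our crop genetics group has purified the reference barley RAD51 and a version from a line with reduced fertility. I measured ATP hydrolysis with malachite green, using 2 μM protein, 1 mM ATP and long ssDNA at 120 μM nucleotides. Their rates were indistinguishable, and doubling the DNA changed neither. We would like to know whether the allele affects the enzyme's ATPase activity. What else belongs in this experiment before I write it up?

A recombinase's ATPase rate does not always level off at its maximum as ssDNA increases. Human RAD51 is fastest near three nucleotides per protomer and slows with more. Because variants need not slow equally, a gap approaching twofold can vanish. You measured at 60 and 120 nucleotides per protomer, where agreement could reflect either a true plateau or the flat tail after a peak.

The evidence for this masking is narrow and comes from the human protein. Barley RAD51 may simply plateau, which you can check as follows.

First, and most importantly, map the low-DNA range for both alleles in your own buffer. Keep 2 μM protein and 1 mM ATP, and use 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides, plus your original condition. The stoichiometric point is 6 μM. Take all rates from linear time courses.

Second, overlay the curves. If both rise and remain level, your original comparison holds. If they peak together but the variant is lower, and further DNA does not rescue it, weak binding is an unlikely explanation. If the variant needs more DNA to peak, suspect binding or filament assembly. In that case, remeasure both protein stocks, run an independent binding assay and publish the full titrations.

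Third, look at the reactions with little or no DNA. A variant can be faster there yet have a lower maximum, so list actual rates beside fold activation.

Fourth, fix DNA at the optimum the proteins share and vary ATP from roughly 5 μM to 1 mM in triplicate. Fit v = kcat[E][ATP]/(Km + [ATP]), using 2 μM protomers for [E]. Even a severalfold Km change can go unnoticed at saturating ATP. The lowest points may need a more sensitive readout than malachite green.

Finally, test strand exchange before connecting any defect to fertility, because a slower ATPase can still exchange strands well.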